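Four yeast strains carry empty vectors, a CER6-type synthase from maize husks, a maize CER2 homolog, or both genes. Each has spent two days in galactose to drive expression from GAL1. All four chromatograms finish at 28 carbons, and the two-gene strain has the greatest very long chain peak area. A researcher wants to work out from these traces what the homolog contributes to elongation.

Each elongation cycle adds two carbons, so 30:0 appears only if enough 28-carbon precursor is extended before harvest. That accumulation depends on enzyme levels, metabolism and time. Hence an absent peak can reflect either incapable proteins or unsuitable conditions, and only changing conditions can separate them.

Which condition matters is unknown, so switch together to GPD expression, glucose and 72 hours, using a wild-type diploid at 30°C. Finding 30:0 only with both genes supports extension. Confirm in another diploid, and regard any ceiling as provisional until tested across regimes and hosts.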